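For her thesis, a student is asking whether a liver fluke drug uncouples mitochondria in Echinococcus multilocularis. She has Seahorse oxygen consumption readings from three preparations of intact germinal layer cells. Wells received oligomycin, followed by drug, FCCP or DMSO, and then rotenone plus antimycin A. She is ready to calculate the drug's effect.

**1. Can she subtract the final rate as non-mitochondrial?**

She can only if the inhibitors produce a clear lower plateau. One laboratory's evidence suggests these cells can ignore them while responding to uncouplers, so subtraction could erase mitochondrial respiration. She should check against vehicle, using stocks verified on mammalian cells.

**2. What should she calculate if they have no effect?**

She should calculate (rate after − rate before) / rate before across each well's drug or control injection.

**3. What would support uncoupling?**

The rise should exceed DMSO's and accompany lost membrane potential, seen as dimmer TMRE staining.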